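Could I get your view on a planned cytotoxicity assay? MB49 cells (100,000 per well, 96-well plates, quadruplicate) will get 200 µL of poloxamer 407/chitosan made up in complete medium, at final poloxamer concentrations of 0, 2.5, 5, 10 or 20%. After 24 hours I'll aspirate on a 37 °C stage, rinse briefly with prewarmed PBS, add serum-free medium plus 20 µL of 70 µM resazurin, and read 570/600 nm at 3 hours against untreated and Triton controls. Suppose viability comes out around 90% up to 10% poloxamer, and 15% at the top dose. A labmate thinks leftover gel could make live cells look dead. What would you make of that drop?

The signal depends on resazurin reaching the cells, being reduced, and accumulating as resorufin in the light path, so the first question is what covers the cells when the dye arrives. Poloxamer 407 gels at 37 °C above roughly 15–18%, with some shift from salts and chitosan. Doses up to 10% should aspirate as liquids, whereas 20% should set. The warm stage and prewarmed PBS keep it set, and a brief rinse will erode only its surface.

In a 96-well plate, 200 µL stands about 6 mm deep. Dye diffuses roughly 1–3 mm through such a gel in three hours, and micelles may retain some. The overlay will gradually dissolve the gel, but cells could be short of dye for much of the incubation. If suction instead pulls out the plug, cells may leave with it. Either route could remove most of the signal at the top dose alone, and neither the untreated nor the Triton wells would reveal it. Real injury from osmotic stress or a day of restricted exchange under gel is also possible, but would give the same reading.

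Dye that does reach cells can also run out. The addition supplies only 1.4 nmol, about 6–12 µM depending on medium volume. With 100,000 cells seeded, it may be exhausted or further reduced to colourless hydroresorufin, so the 90% values could conceal moderate losses.

The labmate's concern is therefore well founded: the drop probably reflects gelation in large part and cannot be reported as 85% killing. Chill all wells briefly to liquefy the gel, rinse gently with cold PBS, check that the monolayer remains, and rewarm before adding dye under conditions shown to be linear. Include cells given 20% formulation for only a few minutes, then processed identically. A low signal there demonstrates an artefact, while a loss specific to 24-hour exposure, confirmed by live/dead staining, supports real toxicity.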